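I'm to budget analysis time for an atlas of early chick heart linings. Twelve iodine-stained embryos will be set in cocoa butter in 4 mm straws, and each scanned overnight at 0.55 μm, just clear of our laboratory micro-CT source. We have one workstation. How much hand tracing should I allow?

Tracing time depends on whether the layer arrives intact, and I notice that something very fragile will spend hours beside something warm. A steady supply of heat can change an object's shape while it is being recorded. Waiting won't stop the supply, and realignment can't reverse deformation.

Here the object is a lining one cell thick. Radiant heat probably blurs and collapses such layers, so I could spend weeks bridging gaps that our own scans created.

I'll therefore wrap each straw in a few snug layers of reflective Mylar, fastened outside the field of view, and check clearance through a full turn. After equilibration, I'll compare same-angle projections several minutes apart, adding layers or distance if they differ. I needn't budget for removing crystal texture, since cocoa butter looks uniform at this resolution. I'll try simple thresholding on the first wrapped embryo and estimate the hours from that.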